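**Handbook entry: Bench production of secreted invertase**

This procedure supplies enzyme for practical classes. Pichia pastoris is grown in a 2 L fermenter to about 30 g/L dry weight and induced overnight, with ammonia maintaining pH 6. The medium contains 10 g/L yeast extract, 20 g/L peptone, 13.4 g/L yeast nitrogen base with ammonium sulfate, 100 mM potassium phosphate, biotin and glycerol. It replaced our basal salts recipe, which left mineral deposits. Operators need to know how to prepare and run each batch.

Prepare this medium as listed and use normal pH control, with no additional nitrogen salt.

1. **Confirm the ingredients against the batch sheet.** Moving away from standard basal salts causes trouble when the replacement is simply a fivefold dilution. Less phosphoric acid then draws in less ammonia, and the secreted protein can be lost to sudden proteolysis. Such a medium needs about 5 g/L ammonium chloride before inoculation. Ours carries its own nitrogen in the peptone, yeast extract and nitrogen base.

2. **Use the specified nitrogen base.** At 13.4 g/L, it contributes 10 g/L ammonium sulfate, or about 150 mM ammonium. This alone corresponds to roughly 25 g/L of dry cells, and the peptides and amino acids take the supply well beyond our target. Further salt would raise conductivity for no expected gain.

3. **Autoclave the yeast extract, peptone and glycerol in the vessel.** After cooling, add sterile phosphate buffer and the filter-sterilized nitrogen base and biotin. Adding these last protects the vitamins from heat.

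4. **Set pH 6 and inoculate.** The pump will deliver little ammonia at first because the buffer is already near the setpoint. This is harmless, since the starting nitrogen does not depend on titration.

5. **Grow on glycerol with dissolved oxygen above about 20%.** Let the glycerol run out before induction, because it represses the methanol-inducible promoter.

6. **Start methanol slowly and continue overnight.** The cells need time to adapt, and accumulated methanol harms them.

7. **Keep supernatant samples from induction through harvest.** Assay activity and run a reducing gel, since any medium can allow some clipping and disulfide bonds can hold cut chains together.

8. **Chill and clarify the broth promptly.** Cooling slows any protease present, and removing the cells prevents further release.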